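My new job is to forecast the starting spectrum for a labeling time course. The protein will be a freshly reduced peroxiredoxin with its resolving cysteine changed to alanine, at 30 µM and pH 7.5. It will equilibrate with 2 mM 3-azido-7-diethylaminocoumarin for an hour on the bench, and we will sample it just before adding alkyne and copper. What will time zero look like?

Calling this time zero supposes that chemistry waits for the last ingredient. Yet a reagent can be selective among ordinary groups and still attack an exceptional one, leaving products that seem to have been there all along. Footprinting reagents illustrate this by cutting DNA at the thymine replacement aminoallyl-dU, where a gap is expected, though nobody knows how. My exceptional group is the peroxide-reducing cysteine. It gets a full hour with the azide, so I would overestimate the free protein available and could mistake products for inherited damage.

Millimolar azidocoumarin needs neither catalyst nor alkyne to modify that thiol in an hour at room temperature. Alongside any remaining parent, I should expect a sulfenamide at +230.27 Da, from addition minus N₂, and sulfur loss at −32.06 Da, distinct from dehydroalanine at −34.08. I cannot forecast their abundances. I'll use vehicle-only protein as the baseline, check that thiol blocking removes both peaks, and sample throughout the equilibration at 2 mM.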